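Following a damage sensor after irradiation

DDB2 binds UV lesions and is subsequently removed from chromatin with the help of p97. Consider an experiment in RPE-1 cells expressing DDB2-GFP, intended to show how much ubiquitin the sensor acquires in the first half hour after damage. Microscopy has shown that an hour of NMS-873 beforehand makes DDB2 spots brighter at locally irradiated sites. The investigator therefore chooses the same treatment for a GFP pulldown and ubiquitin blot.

Brighter spots report the amount of protein present, and that protein may carry less ubiquitin than usual. An hour of p97 inhibition can sharply reduce UV-induced modification, much as MG132 can. The probable explanation is that old conjugates hold on to the ubiquitin needed for new ones, an effect that can exceed the gain from blocking extraction.

The primary measurement should therefore use drug-free cells. Deliver 30 J/m² UV-C and collect at 5, 15 and 30 minutes. Use denaturing lysis with nuclease digestion, and recover DDB2. Express ubiquitin relative to recovered DDB2, setting unirradiated vehicle to one.

Laboratories have not all seen suppression, and shorter exposures or isolated chromatin may behave differently. Test it by adding a pretreated arm with its own unirradiated control. A further arm can receive the drug at irradiation, although this timing is unproven and is worth keeping only if it improves on vehicle. If pretreatment also lowers XPC ubiquitylation and free ubiquitin, general depletion becomes the favored reading.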